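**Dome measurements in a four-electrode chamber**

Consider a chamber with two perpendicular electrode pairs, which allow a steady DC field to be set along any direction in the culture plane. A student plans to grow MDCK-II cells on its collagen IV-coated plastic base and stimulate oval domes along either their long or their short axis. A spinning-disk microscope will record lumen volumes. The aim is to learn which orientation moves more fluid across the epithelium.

A quick analysis would name the orientation with faster shrinkage as the better at pumping outward, when those domes might merely be leaking or collapsing faster. MDCK-II domes lose volume in a DC field as their monolayer moves toward the cathode, yet gain volume in regions halted by PI3K inhibition.

Compare the orientations in halted regions. Clear the chamber of silicone stencils, which can take up drug, and treat with 25 µM LY294002 for 60 minutes at 37 °C. Continue that concentration in the perfusate, remembering that 50 µM reverses migration. Prepare identically dosed cultures with both electrode pairs off.

For either axis, a starting exposure is four hours at 7.5 V/cm, with imaging every ten minutes from one hour before until three hours after. Keep the neighboring monolayer in view, and accept domes on its near stillness alone, blind to their volumes.

For each orientation, calculate the fractional change from baseline and subtract the drug-only value. Compare these two differences, and describe them as volume responses under PI3K inhibition.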